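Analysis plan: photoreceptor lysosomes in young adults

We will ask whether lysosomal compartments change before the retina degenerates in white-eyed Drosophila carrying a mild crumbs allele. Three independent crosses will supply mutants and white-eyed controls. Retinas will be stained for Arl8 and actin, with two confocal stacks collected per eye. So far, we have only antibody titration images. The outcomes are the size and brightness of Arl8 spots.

Adults on carotenoid-containing food will spend five days at 25°C under 12 hours of light at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. A few hundred lux might seem safer for unpigmented eyes, but the defect needs light, so dimming risks a false negative. Dark nights keep this mutant intact for ten days, whereas continuous illumination clusters Arl8 in controls and removes the contrast.

We will dissect both genotypes together, six hours after lights-on. A batch qualifies only if controls show Arl8 rows near the rhabdomere bases and phalloidin shows intact mutant rhabdomeres.

Longitudinal ommatidia will be outlined on actin, in slices at least 1 µm apart. Spots must reach the regional mean plus five standard deviations. Stack averages of size and intensity will be divided by that experiment's control mean, with stacks nested within retinas. Dark-kept siblings should show no increase.

These settings rest on one allele in one laboratory, and failure in dim light is inferred, so we will pilot our lamps. Any additional mutant needs separate calibration, since some degenerate at 1,200–2,000 lux despite dark nights.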